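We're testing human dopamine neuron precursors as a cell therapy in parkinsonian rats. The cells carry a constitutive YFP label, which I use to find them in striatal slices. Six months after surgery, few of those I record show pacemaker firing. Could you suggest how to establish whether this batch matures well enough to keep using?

Before rejecting the batch, look for neurons that have lost YFP. Transgenes can go quiet during differentiation, even in safe harbors, so your best pacemakers might be invisible. That possibility rests on limited observations and needs testing here.

Find cells stained for both human nuclear antigen and tyrosine hydroxylase, and only then assess their native YFP. If many are too faint to target, patch graft cells regardless of brightness, filling each for identification afterward. Compare pacemaking between bright and faint human neurons. Your present traces speak only for the YFP-positive population.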